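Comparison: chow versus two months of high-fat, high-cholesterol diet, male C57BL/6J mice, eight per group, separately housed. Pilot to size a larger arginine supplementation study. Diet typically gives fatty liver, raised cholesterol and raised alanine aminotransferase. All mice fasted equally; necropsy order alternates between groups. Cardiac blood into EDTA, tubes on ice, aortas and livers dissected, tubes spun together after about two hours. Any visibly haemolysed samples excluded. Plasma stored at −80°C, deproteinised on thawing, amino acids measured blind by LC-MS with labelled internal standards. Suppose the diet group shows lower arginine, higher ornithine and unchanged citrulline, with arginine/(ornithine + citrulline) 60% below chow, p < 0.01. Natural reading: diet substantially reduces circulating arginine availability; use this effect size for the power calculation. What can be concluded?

Equal fasting, alternating necropsy and blind measurement with labelled standards make feeding state, collection order and assay bias unlikely explanations. However, the assay measures what is in the tube at deproteinisation, so the two hours before spinning matter.

Lower arginine, higher ornithine and unchanged citrulline is the pattern arginase produces. Excluding haemolysed samples reduces concern about red-cell arginase, but hepatocytes are rich in the enzyme, and a diet that releases alanine aminotransferase can release arginase too. That would leave the plasma looking normal while putting more enzyme specifically into the diet group's tubes. Identical handling would not cancel the difference.

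Would ice and EDTA prevent it? Cooling only slows the enzyme, and EDTA cannot be relied on to strip its bound manganese promptly. For illustration, take starting concentrations of 100 µM arginine, 60 µM ornithine and 50 µM citrulline. Converting about 45 µM arginine to ornithine would lower your ratio by 60%, and over two hours that requires under 0.4 µM per minute. That is plausible with liver leakage, even in the cold, and conversion could resume during thawing.

Circulating arginase could also lower arginine in the living mouse, so the effect may be partly or wholly real. These samples cannot separate the two explanations, and the p-value does not help. You could conclude that the processed plasma differs, but not that circulating arginine availability falls by 60%.

I would not power the study on this number. Repeat a small diet-versus-chow comparison, splitting each bleed between your original handling and a tube containing an arginase inhibitor such as nor-NOHA, spun and deproteinised immediately. The pairs will show how much of the difference arises after collection. Size the supplementation study from the promptly stabilised samples.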